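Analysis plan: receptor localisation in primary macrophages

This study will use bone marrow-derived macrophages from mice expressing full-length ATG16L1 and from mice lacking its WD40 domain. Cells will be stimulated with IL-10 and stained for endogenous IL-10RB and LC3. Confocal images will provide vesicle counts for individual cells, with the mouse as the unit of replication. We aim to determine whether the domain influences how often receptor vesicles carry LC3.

Treatment conditions will be chosen in a pilot. In engineered fibroblasts, IL-10 alone yields barely any IL-10RB/LC3 overlap, whereas bafilomycin A1 pretreatment yields substantial overlap that is lower without the WD40 domain. This benefit has not been established for macrophages or endogenous proteins.

Both genotypes will therefore receive IL-10 alone, bafilomycin alone and the combination. The initial combined schedule will be 75 nM drug for two hours, followed by 50 ng/ml IL-10 for 30 minutes with the drug retained. Single treatments will be matched for time.

The outcome will be the fraction of receptor vesicles positive for LC3 in each cell, averaged by mouse. Total vesicle counts and a chance estimate from a shifted channel will accompany it. Overlap will not be ascribed to IL-10 if the drug alone produces as many positive vesicles per cell as the combination.

If IL-10 alone separates the genotypes, the main study will omit the drug. If only the combination separates them, all cultures will be pretreated and the outcome will be reported as overlap under bafilomycin.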